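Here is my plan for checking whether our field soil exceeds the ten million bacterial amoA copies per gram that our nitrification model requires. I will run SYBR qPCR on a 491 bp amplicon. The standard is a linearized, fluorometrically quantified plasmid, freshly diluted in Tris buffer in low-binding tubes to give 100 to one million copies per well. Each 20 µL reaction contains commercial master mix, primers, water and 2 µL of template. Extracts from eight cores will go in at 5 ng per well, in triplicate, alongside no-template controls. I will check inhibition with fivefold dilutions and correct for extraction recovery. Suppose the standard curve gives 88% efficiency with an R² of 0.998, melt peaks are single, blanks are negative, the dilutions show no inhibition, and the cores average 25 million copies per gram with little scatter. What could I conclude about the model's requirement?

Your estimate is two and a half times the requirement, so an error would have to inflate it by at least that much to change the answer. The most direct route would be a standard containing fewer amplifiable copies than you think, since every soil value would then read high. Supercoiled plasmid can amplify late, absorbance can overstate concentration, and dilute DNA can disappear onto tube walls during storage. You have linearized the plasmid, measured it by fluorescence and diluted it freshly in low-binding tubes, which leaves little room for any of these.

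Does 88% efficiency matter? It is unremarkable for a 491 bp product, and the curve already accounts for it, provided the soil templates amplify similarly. That condition carries a lot of weight, because 85% against 75% compounds to about threefold over twenty cycles. One naturally suspects the soil of being the poorer template, but experimental results with SYBR amplicons this long suggest that the clean standard can be. Wells with picograms of DNA or less, like your plasmid series, can amplify worse than wells with nanograms, making samples read several times too high. Why is not known, and the finding rests on little work and varies with the master mix. Your R², melt peaks, inhibition test and agreement among cores could all look just as good if it were happening.

So 25 million would not establish that the soil exceeds ten million. Add 1 µL of 1 ng/µL pUC19, checked for primer sites, to each 20 µL reaction through the common master mix, so that standards, extracts and blanks all receive it. Export the fluorescence without baseline subtraction and compare the efficiencies of individual standard and soil curves in LinRegPCR, which will expose any remaining mismatch. Leave the model's requirement open until you have estimates from a run in which the two agree.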